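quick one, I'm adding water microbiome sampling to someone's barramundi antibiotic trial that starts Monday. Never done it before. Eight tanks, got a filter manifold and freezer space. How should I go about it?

Filter water from every tank onto 0.22 µm membranes, freeze them, and sequence 16S later. The urgent part is getting a baseline before the first dose.

1. Check the design with the trial owner. You want four treated and four control tanks, randomly assigned, since the tank is your replicate. If they share recirculating water, both drug and microbes will cross between groups.
2. Gather sterile 47 mm PES membranes, 1 L bottles, forceps, tubes, gloves and a vacuum trap. Do a practice run before Monday to see how much water passes.
3. Sample twice before dosing if possible, then on day 1 or 2, midway, on the last dosing day, and about 3, 7 and 14 days afterwards. Don't miss that last dosing day: low doses can be slow to shift the water, and with water exchange the shift can fade within a week, even while the fish's skin community stays altered. It may last longer with therapeutic doses or recirculation.
4. Collect 1 L per tank at the same depth and time, before feeding or cleaning. Take inlet water too, and keep everything on ice.
5. Filter within a few hours under gentle vacuum, about 500 mL onto each of two membranes so you have a spare. If they clog, use 250 mL and record the volume. Between samples, clean funnels with 10% household bleach and rinse thoroughly with sterile water. Filter a sterile water blank each session.
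6. Fold membranes inward into labelled tubes and freeze immediately, ideally at minus 80 °C, though minus 20 °C is fine for a few weeks.
7. Log temperature, salinity, oxygen, pH, ammonia, feed intake, water exchange and deaths. Freeze 50 mL per tank in the dark for antibiotic residues.

Later, extract in randomised batches with a kit such as DNeasy PowerWater, and sequence V4 alongside your blanks and a mock community. Add qPCR if total bacterial load or particular resistance genes matter, or use shotgun sequencing for a broad resistance survey. Judge each date against same-day controls, since untreated tanks drift too.

If money is tight, collect everything anyway and sequence the last dosing day first, then the baseline and final samples.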